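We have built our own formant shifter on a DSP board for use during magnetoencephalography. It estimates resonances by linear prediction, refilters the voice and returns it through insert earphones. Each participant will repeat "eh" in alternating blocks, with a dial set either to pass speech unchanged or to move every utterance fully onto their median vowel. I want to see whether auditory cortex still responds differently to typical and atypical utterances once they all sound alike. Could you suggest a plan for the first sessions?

Begin by testing whether the utterances really come out alike. Your board cancels small deviations using imperfect estimates and filters, so regard the full setting as a partial reduction for now. Similar processing can leave about half the measured deviation, though that figure may not transfer to your hardware.

Before scanning, capture the microphone and earphone signals at both settings. Analyze them with an offline tracker independent of the board, since the board's targets will look perfect by construction. Take matched averages at 5–30% and 40–60% of the vowel.

For each window, convert F1 and F2 to cents with 1200 × log2(F / the speaker's offline baseline median), and take each utterance's Euclidean distance from zero. Divide the average earphone distance by the average microphone distance. Unchanged speech should score near 1, and your premise requires the full setting to score near 0. Look for tracking mistakes and fixed offsets, which can raise the score.

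If much remains, keep the full setting, call the condition reduced variability, and report each participant's ratio. A surviving cortical difference could then reflect deviations still present in the sound.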